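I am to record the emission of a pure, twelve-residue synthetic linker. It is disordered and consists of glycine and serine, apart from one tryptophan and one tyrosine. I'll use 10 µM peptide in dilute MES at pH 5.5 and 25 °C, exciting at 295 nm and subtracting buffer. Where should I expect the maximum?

I'll be calling all the light tryptophan's, with a second aromatic residue present that my blank lacks. Whatever shines in the same window gets counted with the target. That is possibly why some lamp-lit voltage recordings of brain slices fade so quickly, as the tissue's own glow dies away.

For tyrosine to intrude here, it would have to ionize. In some folded proteins it does so near pH 8, then absorbs at 295 nm and imitates partly exposed tryptophan at 340-345 nm. But this linker has no pocket to lower the pKa from around 10. At pH 5.5, far less than a thousandth will be ionized.

I'll run it as written and expect the ordinary band of water-exposed tryptophan, around 350-355 nm.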